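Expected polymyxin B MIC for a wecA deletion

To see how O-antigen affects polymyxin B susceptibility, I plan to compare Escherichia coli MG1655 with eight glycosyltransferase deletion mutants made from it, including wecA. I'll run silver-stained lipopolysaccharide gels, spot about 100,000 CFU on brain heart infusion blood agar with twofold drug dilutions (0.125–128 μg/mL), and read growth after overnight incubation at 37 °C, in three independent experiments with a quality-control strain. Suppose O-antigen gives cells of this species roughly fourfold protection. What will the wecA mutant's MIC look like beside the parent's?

The prediction depends on what the parent has to lose. WecA transfers N-acetylglucosamine phosphate to undecaprenyl phosphate, starting the synthesis of many E. coli O-antigens, so deleting it from a smooth strain could remove the supposed fourfold protection. MG1655, however, is a K-12 strain with an IS5 insertion in wbbL, the rhamnosyltransferase gene needed to build its O16 repeat. It already makes rough lipopolysaccharide, consisting of lipid A and core without O-antigen chains. Neither parent nor mutant therefore has that protection, however real it is elsewhere in the species.

WecA also initiates enterobacterial common antigen, which MG1655 does make. Losing it could alter the envelope enough to shift susceptibility slightly. However, polymyxin B binds mainly to the phosphates of lipid A and the inner core, which the deletion leaves essentially intact, so a fourfold change by this route is unlikely. Other mutants in the panel could become more susceptible if they truncate the core, but that would be a core effect. The quality-control strain would reveal none of this, since it only checks the assay.

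The wecA mutant's MIC should be the same as the parent's, or within one twofold dilution, and the silver-stained gel should show fast-migrating lipid A-core with no O-antigen ladder in either lane. That result would not be evidence against protection by O-antigen. To test the question, restore a functional wbbL in MG1655, confirm that the ladder appears, and delete wecA in that background. Under the stated assumption, the restored strain should have an MIC roughly four times that of MG1655, and its wecA derivative should fall back to about the rough level. Comparing MG1655 with and without functional wbbL is the cleanest test, because both strains retain the common antigen.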